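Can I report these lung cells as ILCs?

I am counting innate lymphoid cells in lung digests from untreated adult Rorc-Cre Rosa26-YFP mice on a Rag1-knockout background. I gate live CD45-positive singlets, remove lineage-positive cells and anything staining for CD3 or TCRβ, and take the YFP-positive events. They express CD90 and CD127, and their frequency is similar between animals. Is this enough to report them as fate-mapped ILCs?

Yes, it is. This gate misleads in mice that have T cells, because αβ T cells also carry the Rorc reporter and can lower their surface CD3 and TCRβ together. They can then make up roughly 40–80% of the apparent ILCs, and you would need to exclude CD5-positive cells before reporting a number. Your mice lack RAG1, however, so they make no mature T cells that could slip through. Keep your gate and report the frequency as measured, describing the cells as ILCs with current or past RORγt expression.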